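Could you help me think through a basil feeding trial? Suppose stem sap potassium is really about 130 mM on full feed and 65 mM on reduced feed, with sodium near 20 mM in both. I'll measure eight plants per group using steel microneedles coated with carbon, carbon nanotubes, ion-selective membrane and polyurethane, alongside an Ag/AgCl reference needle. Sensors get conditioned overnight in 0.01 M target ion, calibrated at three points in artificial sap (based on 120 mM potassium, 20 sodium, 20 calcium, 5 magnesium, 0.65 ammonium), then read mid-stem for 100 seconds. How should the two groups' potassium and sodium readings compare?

The part I'd look at first is the reference needle, because bare Ag/AgCl also senses chloride. If reduced feed halved sap chloride too, it would add roughly 18 mV to the group difference on both channels, making potassium appear quartered and sodium halved. The usual chloride-loaded reference coating largely prevents this. You can confirm yours by checking that it holds steady against a conventional reference at two chloride concentrations.

The sodium membrane also responds slightly to potassium. At a typical selectivity of roughly 0.01 or better, your 65 mM potassium difference would mimic less than 1 mM sodium. Selectivity would need to be several times worse to matter, and calibrating in artificial sap already accounts for most of that background.

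The remaining materials give little reason for concern. The steel and carbon layers are sealed beneath the membrane, while a thin polyurethane coat may slow the response without changing its equilibrium value. These sensors usually settle within tens of seconds, so use the final plateau. Conditioning at 0.01 M hydrates and loads the membrane without limiting its range.

With a stable reference, expect about 130 mM potassium on full feed and 65 mM on reduced feed, with the reduced group roughly 17 to 18 mV lower. Sodium should read near 20 mM in both. Each millivolt of error shifts concentration by about 4%, so the twofold difference should be clear. Choose calibration points that bracket both potassium levels.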